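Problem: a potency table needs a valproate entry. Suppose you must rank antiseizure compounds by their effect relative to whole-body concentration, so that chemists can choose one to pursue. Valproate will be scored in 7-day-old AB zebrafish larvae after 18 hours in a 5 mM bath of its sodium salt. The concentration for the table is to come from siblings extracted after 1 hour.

Remedy: pair each score with a concentration from the same soak length. In these larvae at this dose, valproate reaches just a few percent of the bath concentration in an hour, then drops by roughly two-thirds by hour 18. Borrowing the early figure would overstate the level at scoring about threefold, making valproate look too weak. Not every lab gets the same result, so check yours by measuring both drug content and seizure-like movement at 1 and 18 hours in larvae of equal age. Build the ranking from those matched pairs.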